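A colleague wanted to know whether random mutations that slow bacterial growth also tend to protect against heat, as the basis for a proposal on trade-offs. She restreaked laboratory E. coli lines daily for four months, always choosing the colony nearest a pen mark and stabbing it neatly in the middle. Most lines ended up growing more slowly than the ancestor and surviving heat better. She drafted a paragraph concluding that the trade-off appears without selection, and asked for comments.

The conclusion does not follow, because the transfers could have selected this very combination. A colony's starved middle is thought to favor survivors, and sampling it repeatedly yields slower, more stress-tolerant lines than sampling the rim. Her pen mark randomized only which colony she used.

She should describe these lines as center-picked and restart from the ancestor. Keeping the advance mark, she should lift the entire nearest isolated colony at a fixed age, vortex it in 1 mL of sterile phosphate-buffered saline until free of clumps, and promptly plate a dilution that gives separate colonies. Every viable cell then has the same chance of continuing the line. Occasional counts of viable cells per colony, N, will let her report change per generation, at about log₂N generations per transfer.

Evidence on the size of this bias is limited, and parallel center-picked lines would reveal it under her conditions. Even with mixing, faster mutants gain during colony growth, so the words "without selection" should go.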